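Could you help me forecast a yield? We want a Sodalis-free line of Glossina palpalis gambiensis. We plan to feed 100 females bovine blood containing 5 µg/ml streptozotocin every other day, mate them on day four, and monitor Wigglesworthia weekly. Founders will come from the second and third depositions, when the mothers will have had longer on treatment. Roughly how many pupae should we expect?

Your forecast depends on animals continuing to breed under medication, while the only sign of health you follow is a bacterium. That assay can tell you whether the drug has removed a needed partner. If the drug harms the animal by another route, the readings can stay reassuring as reproduction fails. You could therefore see normal Wigglesworthia every week, pass over the first pupae, and find that they were the only ones.

Be prepared for a founder yield near zero. In G. morsitans morsitans on horse blood, anything from 2.5 to 20 µg/ml causes ovarian atrophy and limits each female to one larva at most. Wigglesworthia density is unaffected, so the drug probably poisons the fly directly. This knowledge rests on a single colony, which makes it a suspicion for your species and blood.

The dose that preserves fecundity in that colony, while still giving Sodalis-free young, is 0.5 µg/ml in every meal from emergence. Try a few concentrations close to it alongside untreated flies, and record larvae per surviving female through at least the second cycle. Save all pupae by cycle and screen the offspring by qPCR and culture. Then adopt the lowest dose giving both clearance and steady deposition, and base your forecast on its measured yield.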